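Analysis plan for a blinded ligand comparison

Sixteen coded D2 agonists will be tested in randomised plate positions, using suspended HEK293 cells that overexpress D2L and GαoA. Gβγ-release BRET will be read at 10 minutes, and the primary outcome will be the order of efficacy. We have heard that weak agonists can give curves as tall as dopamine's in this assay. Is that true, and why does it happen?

Yes, very weak agonists can attain dopamine's maximum under these conditions, while potencies remain widely spread. The leading explanation is receptor reserve, with efficient coupling turning slight activation into a saturated signal. Because findings vary across laboratories, we will first titrate dopamine and the weak agonist aripiprazole to about 10 µM, reading GαoA and arrestin recruitment at the same time point. Matching maxima will disqualify that assay's plateaus from the ranking. Our primary efficacy measure will be maximal arrestin recruitment with added GRK2, relative to dopamine.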